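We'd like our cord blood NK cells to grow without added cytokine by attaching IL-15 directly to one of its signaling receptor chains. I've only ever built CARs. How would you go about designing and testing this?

I'd fuse IL-15 to the N terminus of full-length IL-2 receptor beta (CD122), letting it recruit the endogenous common gamma chain. Think of a CAR with IL-15 in place of the scFv.

1. Build a signal peptide, small tag, mature IL-15, flexible glycine-serine linker and CD122 without its own signal peptide, followed by a 2A reporter. Try linkers of about 15, 25 and 35 residues, each with wild-type IL-15 and one or two weakened variants, such as N65D. A weaker ligand can signal better once tethered, possibly because tight binding gets the receptor degraded. That may not hold for IL-15 in NK cells, so let step 5 decide.
2. Include reporter-only, CD122-only and secreted IL-15 controls.
3. Activate CD3-depleted NK cells with irradiated K562 feeders bearing IL-21 and 4-1BBL, plus 200 IU/mL IL-2. Transduce around day 5 on RetroNectin using RD114 retrovirus or baboon-envelope lentivirus, since VSV-G works poorly in NK cells.
4. Confirm surface tag, then measure pSTAT5 after overnight cytokine withdrawal.
5. Culture three donors without feeders or cytokine for three weeks, counting live reporter-positive cells twice weekly against IL-15-fed controls. Rising percentages alone can just mean the other cells died.
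6. Test repeated tumor killing, and check untransduced neighbors for pSTAT5 to detect leakage.

If surface expression is good but signaling is weak across the variants, try the gamma chain fusion. IL-15 fused to IL-15 receptor alpha is a well-tested fallback if stimulating neighbors is acceptable. You may get survival with only modest growth, in which case expand on feeders first. Add inducible caspase 9 if this is heading toward patients.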